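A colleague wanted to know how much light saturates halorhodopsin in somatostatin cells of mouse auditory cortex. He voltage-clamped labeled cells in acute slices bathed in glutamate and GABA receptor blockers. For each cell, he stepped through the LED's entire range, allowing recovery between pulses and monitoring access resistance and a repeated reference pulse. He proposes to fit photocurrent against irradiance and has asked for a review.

These currents arise when light drives chloride pumps in the patched cell's own membrane. They grow with irradiance and level off as pumping saturates, so locating the plateau requires bright pulses.

Such a series becomes a concern in awake cortex, where withdrawing too much inhibition can destabilize recurrent excitation and leave later trials in a bursty, unresponsive state. Evidence for that is thin and differs among labs, which is why awake recordings need light-off checks before and after exposure.

His slices, however, were bathed in synaptic blockers. Recurrent excitation cannot operate, and his measurement does not depend on network state. Covering the entire range was appropriate.

He should go ahead and fit I = Imax × E/(E + K), where I is photocurrent, E is irradiance, Imax is the plateau, and K is the half-saturating irradiance. As usual, he should measure current in a consistent time window, exclude cells whose access resistance or reference response drifted, and inspect the residuals. He can then report Imax and K for these slice conditions.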